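A test that needs two things to happen cannot tell you which one didn't. Certain enzymes that activate amino acids are assayed by an isotope exchange that requires their reaction to run backwards. A working enzyme can score nothing, probably because it barely reverses, yet be detected by trapping its forward product.

Likewise, T cells that recognise healthy tissue may make almost no TNFα, an inflammatory signal, while clearly releasing their killing granules. Making the signal probably takes stronger stimulation. In both cases, something real is dismissed for failing an additional demand.

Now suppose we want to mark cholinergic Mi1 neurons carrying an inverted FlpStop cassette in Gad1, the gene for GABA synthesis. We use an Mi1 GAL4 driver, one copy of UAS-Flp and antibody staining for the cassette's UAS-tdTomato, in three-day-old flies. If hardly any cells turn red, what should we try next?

You might add more Flp. But red, like exchange or TNFα, lies downstream of what we care about and has conditions of its own. Here the surrounding gene apparently has to permit expression. Mi1 has no use for Gad1, and probably shuts down the reporter along with it. We could undercount inversion badly, or discard a sound allele.

Gad1 insertions stay dark in Mi1 despite GAL4 and Flp, whereas ChAT and Rdl insertions label most of these cells. So judge each pairing of locus and cell separately. Cross the Gad1 allele to nSyb-GAL4 with UAS-Flp, expecting a patterned subset of neurons, and test your Mi1 driver and Flp on ChAT. If both work, the components are sound. To learn whether the dark cells inverted, sort them using an independent GFP and run orientation-specific PCR.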